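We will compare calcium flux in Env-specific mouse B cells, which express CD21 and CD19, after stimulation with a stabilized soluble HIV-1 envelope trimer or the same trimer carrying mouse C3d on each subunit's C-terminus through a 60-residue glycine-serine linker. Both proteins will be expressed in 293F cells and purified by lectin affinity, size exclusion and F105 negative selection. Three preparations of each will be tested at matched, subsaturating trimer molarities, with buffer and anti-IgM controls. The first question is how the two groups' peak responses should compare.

The comparison turns on whether C3d can recruit CD21 while the same trimer engages the B-cell receptor. Mouse C3d matches your cells' CD21, and a flexible 60-residue linker should give ample reach. Co-ligation brings CD19 into the receptor cluster, amplifying PI3K and PLCγ2 signalling, and the extra contacts also improve antigen capture. Both effects should show well at subsaturating doses.

I did consider whether C3d might distort the trimer, so that you would really be comparing folding states. To change the answer, a substantial share of the fusion would have to lose or expose the epitopes your cells recognize. That is unlikely with an independently folding domain on a long tether at the base of a stabilized trimer. Size exclusion also removes aggregates and dissociated subunits, while F105 selection removes open forms, so any residual difference should be small beside the coreceptor effect.

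Expect the C3d-fused trimer to give a higher calcium peak than the unfused trimer, probably with a faster rise and more responding cells. The gap should be clearest at the lower doses and narrow towards saturation, although its size cannot be predicted from the design. Buffer should stay at baseline, and anti-IgM should confirm that the cells can respond.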